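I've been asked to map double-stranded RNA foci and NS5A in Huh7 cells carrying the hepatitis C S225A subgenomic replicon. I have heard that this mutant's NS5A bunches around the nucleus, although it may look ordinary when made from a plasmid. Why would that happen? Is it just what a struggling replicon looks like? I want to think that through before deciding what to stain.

Poor replication can't be the whole reason. In the Huh7 system where this is known, which may not represent every isolate, S225A and P315A both lose roughly tenfold in titer and have similarly reduced NS5A. Yet S225A clusters and P315A stays dispersed. S225A clusters in a subgenomic replicon too. That rules out scarcity as a sufficient explanation, but it doesn't give me a mechanism.

The plasmid story is unsettled. The normal appearance is reported with a CMV promoter, whereas T7-driven S225A clusters without replicating, and nobody knows why they differ. Some other mutants cluster from plasmids and not in replicons. Since labs get different answers, I need to see the pattern in our own replicating cells. I also can't assume that the RNA foci follow NS5A.

What matters most, then, is having equally weak replicons beside S225A. I'll use P315A and look for a second mutant with a known RNA replication defect in a separate region. S232A and S235D won't do, because those neighbors share the clustering.

I'll electroporate the three mutants and wild type together, with mock cells for antibody background. Imaging at 96 hours works for full-length RNA, so I'll try that time first. Sister wells will go to RT-qPCR and a Western blot to confirm the match at fixation.

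Then I'll have the slides coded, choose cells at random and record amount and position separately for each stain. The lipid PI4P shows why: its staining drops with both S225A and P315A, but turns perinuclear only with S225A. I'll compare positions in cells with similar total viral signal.

If a control's foci move inward too, I'll leave specificity open, try another control and examine plasmid-expressed NS5A beside wild type. If only S225A's foci move, against both controls and in independent repeats, I'll call the shift specific. Today I'll request the P315A replicon.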